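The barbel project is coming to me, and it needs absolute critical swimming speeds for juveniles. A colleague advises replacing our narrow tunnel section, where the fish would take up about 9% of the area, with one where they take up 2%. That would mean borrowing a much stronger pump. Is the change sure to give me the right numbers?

If I keep the narrow section, I risk a sizeable underestimate. Juvenile grass carp in square sections narrowed with inserts manage nearly a quarter less at 9% than at 2%, even with space for the tail. The usual correction makes up only about a fifth of that.

So does enlarging the section work? For those carp, yes, it avoids that loss. I can't promise the same gain in barbel, where the effect hasn't been established, or that 2% eliminates every bias. It is still the best-supported choice.

I'll calculate π × depth × width / 4 for my fish and multiply by fifty to get the section area. I want six body lengths of straightened, even flow, and nearly five times the present pumping capacity.

If the loan is short, I'll use it to check a section below 5% against the 2% one, randomizing size-matched barbel under matching conditions. The smaller section stays only if the confidence interval on corrected speeds rules out a difference I'd care about. Either way, I'm borrowing the pump.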